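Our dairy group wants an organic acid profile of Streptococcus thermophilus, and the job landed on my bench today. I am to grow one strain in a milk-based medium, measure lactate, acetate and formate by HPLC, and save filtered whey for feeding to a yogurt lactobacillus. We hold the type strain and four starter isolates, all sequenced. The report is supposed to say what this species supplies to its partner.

I should pick whichever strain demonstrably runs the pathways I am measuring, and consider type status last. A type strain anchors a name, and its metabolism can be unusual. Gardnerella vaginalis is my warning: its type strain, ATCC 14018, has a premature stop in the pyruvate formate-lyase gene and gives no detectable formate. Yet UPII 315-A and other Gardnerella secrete formate, which another vaginal anaerobe can eat. A similar defect here would leave my whey missing a nutrient.

1. I will list the enzymes: pyruvate formate-lyase and its activase for formate, lactate dehydrogenase for lactate, and phosphate acetyltransferase and acetate kinase for acetate.
2. I will compare those genes across S. thermophilus genomes to learn what is normal.
3. I will confirm each candidate's identity and examine its own reading frames for early stops, frameshifts and truncations. This deserves particular care, because a search can score a dead gene as present.
4. I will grow promising candidates anaerobically in triplicate and subtract matched uninoculated medium. About 48 hours is a starting point, though I will also sample this fast grower earlier. Only a confirmed secretor goes into bulk culture.
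5. If formate is low, I will try roughly 10 and 100 mM pyruvate, watching for growth inhibition.
6. I will check the source of formate with 1 mM sodium hypophosphite, which inhibits pyruvate formate-lyase. Most formate should disappear, even if growth barely changes.
7. I will check that the recipient encodes a route for using formate, then compare formate and pH in inoculated and mock-inoculated sterile whey. Viable counts with and without 20 mM formate will address growth separately.

These conditions come from vaginal bacteria in rich media, so I need a pilot in milk. I will also need more strains before calling any yield typical of the species.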